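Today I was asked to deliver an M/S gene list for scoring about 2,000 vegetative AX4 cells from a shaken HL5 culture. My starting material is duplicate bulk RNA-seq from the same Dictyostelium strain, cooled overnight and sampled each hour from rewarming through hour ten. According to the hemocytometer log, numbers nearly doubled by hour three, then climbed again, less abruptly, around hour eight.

Which hours actually resemble M/S in an undisturbed cell? My instinct says 2–4 against 6–8, since synchrony is best early. But the hemocytometer lags the transcripts. Hour three is already rich in G2 growth messages, and my supposed control would contain the real M/S peak. I could get the sign wrong.

Hour one will offer convincing mitotic annotations but few of the usual M/S markers. I suspect the cold, although that is unproven.

So I'll drop hours 0–2 from the contrast and test hours 5–7, leading into the second doubling, against hour three. A gene qualifies if it peaks within 5–7 and is significantly higher there.

Because those times have little evidence behind them, I'll first group varying genes by peak hour and cluster the single cells separately. Hypergeometric overlaps, over genes detected in both datasets, will show where the cytokinesis and translation clusters' markers fall, and I'll move my windows if necessary.

The finished list should fade by hour eight and contain few ribosomal genes. For independent validation, I'll ask for a PCNA reporter.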